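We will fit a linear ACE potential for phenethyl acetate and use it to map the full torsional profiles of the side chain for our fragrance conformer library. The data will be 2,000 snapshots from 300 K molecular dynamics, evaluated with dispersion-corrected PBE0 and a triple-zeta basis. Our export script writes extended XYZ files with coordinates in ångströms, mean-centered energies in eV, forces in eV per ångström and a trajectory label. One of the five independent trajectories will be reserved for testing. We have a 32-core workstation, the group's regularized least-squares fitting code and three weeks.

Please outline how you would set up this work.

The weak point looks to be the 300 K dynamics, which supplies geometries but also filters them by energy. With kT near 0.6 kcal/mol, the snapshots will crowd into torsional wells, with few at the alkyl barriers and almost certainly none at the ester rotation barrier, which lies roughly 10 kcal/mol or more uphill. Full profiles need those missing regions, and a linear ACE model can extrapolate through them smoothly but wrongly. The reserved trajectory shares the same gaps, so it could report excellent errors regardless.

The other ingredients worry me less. Still, with gaps in the data, I should ask whether any preprocessing changes what the model predicts inside them. Mean-centering does, because it discards the information that the molecule lies far below its separated atoms, where ACE interactions fall to zero. Algebra alone would not tell you that torsions suffer. Numerical experiments indicate that centered fits can dip where an unsampled barrier should rise, whereas isolated-atom references tend to preserve the barrier. Support is limited, and the reserved trajectory may even favor centering, so the revealing check is a DFT scan beyond the training range.

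I would export raw energies and pin the one-body terms to ground-state carbon, hydrogen and oxygen atoms computed with identical settings, allowing no fitted constant. Divide the calculations into 1,000 thermal snapshots, 800 restrained geometries circling all four side-chain torsions, and 200 scan points kept out of fitting and tuning. Two weeks should cover data and fitting, and the library can follow if those scans agree to about 0.3 kcal/mol.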